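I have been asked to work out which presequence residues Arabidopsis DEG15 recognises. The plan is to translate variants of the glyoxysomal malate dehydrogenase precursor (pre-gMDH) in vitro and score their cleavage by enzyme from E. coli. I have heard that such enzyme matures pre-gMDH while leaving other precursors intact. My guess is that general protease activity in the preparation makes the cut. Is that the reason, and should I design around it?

Probably, since some preparations digest β-casein, though weak specific activity remains possible. Either way I must plan for it. An unrelated protease reportedly cuts pre-gMDH at the proper site, so my recognition rules could describe the wrong activity.

I'll first assay thiolase and citrate synthase precursors alongside pre-gMDH, including buffer-only and inactive-enzyme reactions. If those two stay intact, that counts against my batch only if they are demonstrably cleavable, with non-denatured wild-type cotyledon extract processing them and deg15 knockout extract failing to. I'll build the variants once a batch matures all three with clean controls.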